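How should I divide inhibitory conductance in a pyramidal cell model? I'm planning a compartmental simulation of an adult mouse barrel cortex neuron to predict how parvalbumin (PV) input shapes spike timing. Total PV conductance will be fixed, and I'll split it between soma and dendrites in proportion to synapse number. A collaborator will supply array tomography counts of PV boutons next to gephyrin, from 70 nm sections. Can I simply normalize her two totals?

Ask her to change the counting rule first, because its bias would pass straight into your model. In this tissue and at this section thickness, a gephyrin requirement removes a fifth to a third of PV synapses from the soma, while the dendrites lose only about a tenth. At least part of that loss consists of synapses that electron microscopy can identify but that stain poorly for gephyrin.

Normalizing cancels only a loss shared equally by both totals. Imagine a cell with 150 synapses in each compartment. Losing a third and a tenth leaves 100 and 135, so you would give the soma about 43 percent of the conductance when it should get 50. Your spike timing predictions would then come from a cell with too little somatic inhibition and too much dendritic inhibition.

Here is what to do.

1. Have the arrays stained for PV, GAD, VGAT, synapsin, GABA-A receptor α1 and gephyrin.
2. Define a synapse as a PV bouton with the three other presynaptic markers on a minimum of two serial sections, plus α1 immediately next to it on one. Keep it regardless of gephyrin. This is the change that matters most.
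3. Test both postsynaptic markers, since α1 can't be presumed complete or less skewed. On your cell type, she should pick about 100 PV/VGAT contacts per compartment with those two channels concealed, then score how often each is lacking. Sliding the channels out of register estimates chance apposition.
4. Scale the sampled counts to whole-compartment totals, S for soma and D for dendrites.
5. For total conductance G, assign G × S/(S + D) to the soma and the remainder to the dendrites.

Don't patch gephyrin counts with a multiplier taken from the rough losses above, because coverage differs greatly from one soma to another. Request the extra stains now, and build the model on the counts from step 2.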